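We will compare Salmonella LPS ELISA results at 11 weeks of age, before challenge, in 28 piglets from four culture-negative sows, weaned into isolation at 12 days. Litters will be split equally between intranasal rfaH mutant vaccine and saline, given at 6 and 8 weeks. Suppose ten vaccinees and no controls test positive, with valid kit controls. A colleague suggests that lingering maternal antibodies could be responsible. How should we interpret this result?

Let's draw two columns of 14 piglets and ask what differs between them besides the vaccine. Maternal antibody is a reasonable candidate, because a culture-negative sow can still be seropositive, and weaning at 12 days does nothing to remove IgG absorbed from colostrum. But we split every litter, so both columns share the same mothers and are tested at the same age.

Would that contribution really cancel? Colostrum intake varies between littermates, but it was settled weeks before vaccination. To explain our result, nearly all the high-antibody piglets would have to land in the vaccine group. With ten positives among 28, the chance of all falling in one group is roughly one or two in ten thousand. Also, with a half-life of roughly two to three weeks, only a few percent to a tenth of the starting antibody should remain. A live vaccine wouldn't plausibly preserve it, and any interference from it would tend to reduce the vaccine response.

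We should also consider housing, since live-vaccine recipients are usually kept apart and an accidental Salmonella infection could affect just their room. That would require a breach of isolation confined to that group, which is much less likely than a response to two deliberate doses. An rfaH mutant makes much less complete LPS, but it can retain core epitopes and some O antigen, so positive readings don't require us to invoke a field strain.

We should therefore read this as vaccine-induced antibody detectable in 10 of 14 piglets, about 71%, with the negative littermates making maternal antibody a very unlikely explanation. Stored pre-vaccination sera could confirm individual seroconversion, but the group conclusion doesn't depend on them. The result doesn't yet show protection, and it does mean that this ELISA, at this cutoff and age, could not reliably distinguish vaccinated from infected pigs.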